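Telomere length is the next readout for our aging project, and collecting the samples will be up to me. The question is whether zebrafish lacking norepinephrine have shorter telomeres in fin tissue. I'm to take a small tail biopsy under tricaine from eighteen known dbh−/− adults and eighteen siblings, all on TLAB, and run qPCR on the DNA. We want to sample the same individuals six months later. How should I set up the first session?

Above all, I must make the tricaine 0.08 mg/ml for the homozygotes. Habit would have me use 0.16 mg/ml, but adult dbh mutants often die after a fin clip at that strength, while they survive half of it. A telomere biopsy is still a fin clip, and I need these animals alive in six months.

I'll try the siblings at 0.08 as well. With tubes and recovery tanks ready beforehand, I can keep each exposure short and the handling light. No fish gets cut until it has stopped responding to touch. My sample sheet will have columns for depth, time in tricaine, recovery and death, which I'll compare between genotypes.

Can I count on this working? I can't. The support amounts to anecdotes about one allele on this background, and I don't yet know that the siblings will go fully under.

If fish stay reactive or I start losing homozygotes, I'll put down the scalpel and review things with the veterinarian. If neither happens, both sampling rounds get 0.08 mg/ml.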